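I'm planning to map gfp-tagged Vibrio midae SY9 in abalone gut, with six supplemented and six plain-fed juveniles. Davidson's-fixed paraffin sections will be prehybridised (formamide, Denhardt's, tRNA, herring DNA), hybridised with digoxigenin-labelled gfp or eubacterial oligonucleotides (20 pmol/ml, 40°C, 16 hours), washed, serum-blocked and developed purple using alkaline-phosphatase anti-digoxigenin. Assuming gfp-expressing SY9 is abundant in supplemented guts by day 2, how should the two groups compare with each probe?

Probe supply can be compared with demand first. At 20 pmol/ml, roughly 100 µl contains 10^12 molecules. Even a million bacteria per section, each holding 10^4 ribosomes, offer only 10^10 targets, so the probe stays in excess, and 16 hours is ample for hybridisation.

The two targets differ considerably in abundance. A cell contains thousands of 16S rRNA molecules but perhaps only tens to hundreds of gfp transcripts. Isolated tagged cells may therefore be missed. With abundant, expressing SY9 and prompt fixation, however, clusters should supply enough target for alkaline phosphatase amplification, although colour may develop more slowly.

Purple could also arise from reagents sticking to mucus or feed, or from endogenous gut phosphatase. To erase the comparison, this background would have to rival the signal from dense bacteria. Carrier nucleic acids greatly outweigh the roughly 0.1 µg/ml of probe, serum blocks antibody binding, and acidic fixation followed by paraffin processing should destroy most native enzyme activity. Residual background should also appear in the plain-fed sections given the gfp probe, where it would be recognised. A no-probe section would help identify its source.

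The gfp probe should therefore give localised purple staining in supplemented guts, most likely in the luminal contents and along gut surfaces, and no specific staining in plain-fed guts. The eubacterial probe should stain both groups, because both carry resident bacteria. On adjacent supplemented sections it should cover the gfp-positive areas and additional sites, usually more strongly, although total eubacterial staining need not differ obviously between groups.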